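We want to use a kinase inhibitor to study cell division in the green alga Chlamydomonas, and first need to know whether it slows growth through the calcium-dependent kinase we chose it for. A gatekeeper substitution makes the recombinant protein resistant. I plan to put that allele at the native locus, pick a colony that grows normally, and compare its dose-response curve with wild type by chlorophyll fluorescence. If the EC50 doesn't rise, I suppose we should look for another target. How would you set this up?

Start by measuring what the substitution does to catalysis, because a healthy colony won't tell you. In the related kinase CDPK1 of Plasmodium falciparum, a gatekeeper change gives a resistant enzyme with roughly half the activity, and the parasites grow normally while staying equally or slightly more sensitive. An unchanged EC50 in your alga could similarly come from cells altered in more than drug binding.

1. Assay both recombinant proteins on a separate substrate, in the linear range, and divide the rates by enzyme amount. Self-phosphorylation is a poor guide, as it can continue after activity toward substrates is nearly lost.
2. Keep two independently edited colonies and test both beside wild type, so that a peculiarity of one clone is visible.
3. Include an unrelated growth inhibitor to detect a general change in drug sensitivity.
4. Measure inhibition of the kinase in treated algae at the doses that slow growth, using a phosphorylation site that depends on it.
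5. Calculate log(mutant EC50/wild-type EC50) for each independent experiment, then back-transform the mean and its confidence limits. Repeat enough to resolve a 1.5-fold shift.
6. If the enzyme is weakened and the algae lack resistance, test your compound against kinases that might cover for it. One way to probe further is to add curves for a selective inhibitor of the suspected backup, and for a second inhibitor of your kinase that spares the backup and that the mutant protein resists.

With strong, specific resistance to your compound, go ahead with the division experiments. If extra sensitivity appears only with compounds that hit the backup, follow up greater dependence on that kinase. If only the second inhibitor meets resistance, the allele works and your original compound probably has an additional target, so switch probes. If neither meets resistance, treat off-target action as a leading explanation and begin looking for other targets.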